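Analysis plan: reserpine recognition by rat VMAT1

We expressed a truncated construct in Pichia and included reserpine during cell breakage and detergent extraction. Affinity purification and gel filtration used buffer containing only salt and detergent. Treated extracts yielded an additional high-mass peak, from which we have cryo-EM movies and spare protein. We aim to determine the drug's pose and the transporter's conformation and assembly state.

**Primary comparison.** We will incubate the spare protein with 100 µM reserpine, in molar excess, for two hours on ice and collect a second dataset. Despite its near-irreversible reputation, reserpine can be absent after drug-free purification, yet bind purified transporter without a proton gradient. The existing movies alone could therefore misidentify an empty state as inhibited.

**Modeling.** The first dataset will be fitted with an empty, resting-state model. We will compare pocket density and gate positions between maps, adding reserpine only where density supports it. Findings elsewhere are mixed, so this comparison will test whether our construct needs the late dose.

**Assembly.** The high-mass peak will not count as evidence of binding or oligomerization. We will examine its color and gel bands and search mass spectra against Pichia proteins. If it contains a homogeneous host complex that aids alignment, future preparations will receive both doses. Any partner will be assessed by colocalization and co-immunoprecipitation, and we will check for distortion against partner-free structures.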